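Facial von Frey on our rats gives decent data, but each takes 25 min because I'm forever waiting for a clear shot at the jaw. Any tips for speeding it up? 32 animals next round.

I'd change the enclosure first. A small wire cage or a tube with the head protruding limits turning and keeps the jaw within reach. Raise it to eye level and approach from below. Habituate for 10 minutes daily for three to five days, and let the next rats settle in spare enclosures while you test.

Use the up-down method, starting near your usual threshold, so you need only about six to nine touches per side. If access is still poor, try a loose towel wrap, or spend about 12 days training them to rear and eat a biscuit continuously from your fingers, which exposes the chin. Feeding thresholds can exceed 15 g, so have filaments up to 40 g.

Pilot the change on a few rats and keep it fixed from baseline onwards, because restraint or feeding can shift thresholds. Run the 32 as two balanced batches of 16, staggering surgery to match.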